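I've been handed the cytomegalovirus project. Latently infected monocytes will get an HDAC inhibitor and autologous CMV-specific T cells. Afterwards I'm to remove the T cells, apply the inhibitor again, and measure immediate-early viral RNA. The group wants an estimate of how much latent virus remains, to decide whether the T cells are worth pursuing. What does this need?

A second induction can read low from the first stimulus alone, as happens with indolactam in some HIV donors. Responsive cells might be lost, or they might turn refractory. My inhibitor could conceivably do this too, obscuring a T-cell effect.

So each donor needs vehicle, inhibitor alone, inhibitor with irrelevant T cells, and inhibitor with specific T cells, all induced at the end. The first pair checks my baseline. If the irrelevant-cell signal cannot resolve the expected decrease, a null is inconclusive. Otherwise I'll judge the T cells on the second pair, reporting their added effect on inducible RNA instead of virus remaining.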